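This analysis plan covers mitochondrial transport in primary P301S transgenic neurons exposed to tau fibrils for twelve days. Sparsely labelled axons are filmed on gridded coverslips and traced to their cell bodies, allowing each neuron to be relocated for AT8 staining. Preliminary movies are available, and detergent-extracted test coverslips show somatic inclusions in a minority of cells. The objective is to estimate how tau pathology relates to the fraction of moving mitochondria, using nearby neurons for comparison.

Nearby neurons will not be presumed unaffected, because extraction can conceal widespread seed-induced AT8 staining. Equal impairment in a fraction f of controls would reduce the estimate to (1 − f) times its true size.

Since the evidence is sparse and inconsistent across laboratories, a pilot will determine classification. Seeded and unseeded P301S cultures will be fixed in 4% paraformaldehyde before any detergent exposure.

If AT8 separates them, recorded cells will be stained unextracted and scored blind as inclusion-bearing, early-pathology or apparently unaffected. The last class requires baseline signal in the soma and all traceable processes, including the filmed axon. Provisional intensity and puncta thresholds will span the unseeded 95th to 99th percentiles. Motility will also be modelled against continuous AT8 burden.

Otherwise, MC1, pFTAA or extraction will define only inclusion-bearing and inclusion-negative classes.

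Transport will be measured in P301S and wild-type cultures, each with and without seeds. Classes will be compared within coverslips, and negative neighbours will be tested against unseeded P301S neurons. Any neighbour deficit will be reported as compatible with undetected pathology or network effects.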